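A physiologist would naturally assume that mice with equal fat readings on a magnetic resonance scan are equally fat. But germ-free mice have an enlarged gut pouch whose contents are partly scored as fat, so they may be leaner.

Likewise, telomeres, the repeats capping chromosomes, are often sized by cutting off the end fragments. Mouse fragments include long stretches of neighbouring DNA, so short telomeres read far too long. Both measurements include something that their names omit.

**Exercise**

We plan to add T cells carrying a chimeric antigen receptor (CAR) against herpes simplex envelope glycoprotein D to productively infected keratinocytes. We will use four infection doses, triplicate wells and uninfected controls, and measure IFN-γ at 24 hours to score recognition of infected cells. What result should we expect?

**Solution**

One reading from the whole well is being credited to one source, which exaggerates that source whenever another contributes. Here the counterpart of the gut contents and neighbouring DNA is free virus, which carries glycoprotein D and is missing from uninfected controls. IFN-γ may well rise with dose, but could overstate cell recognition.

Virions alone can activate a CAR against a mouse cytomegalovirus envelope protein, so suspect the same here. Incubate 50,000 T cells without keratinocytes for 24 hours, with zero or 0.5–8 infectious units of purified virions per cell. Include irrelevant-CAR and non-transduced cells. A response confined to your CAR indicates virion recognition. Claim cell recognition only with separate support, such as surface staining plus specific lysis.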